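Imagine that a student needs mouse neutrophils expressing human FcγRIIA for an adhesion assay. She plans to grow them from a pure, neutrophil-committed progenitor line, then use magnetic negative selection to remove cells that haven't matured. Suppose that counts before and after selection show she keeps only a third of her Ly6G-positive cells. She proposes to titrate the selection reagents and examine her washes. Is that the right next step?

Blaming platelets here would send her after something that isn't in the tube. You can see why it's tempting, because we have mouse neutrophils, human FcγRIIA and a disappointing negative selection. With blood from mice carrying that receptor, untreated donors can give far fewer neutrophils than platelet-depleted donors. One possible reason is that neutrophils with platelets attached get discarded. When such aggregates are common and good handling still leaves you short, you pilot depletion before bleeding.

Now look at where her cells come from. They grow in a dish, from progenitors committed to making neutrophils. They have never circulated, and the culture makes no platelets. There is no donor to treat and no platelet binding to block.

So the ordinary reasoning holds. She should check that the antibody cocktail suits cultured cells, titrate it and the beads, and count Ly6G-positive cells in the captured fraction and the washes. Those counts will show where the cells are going. Tell her to go ahead as proposed and correct the step that loses the most.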